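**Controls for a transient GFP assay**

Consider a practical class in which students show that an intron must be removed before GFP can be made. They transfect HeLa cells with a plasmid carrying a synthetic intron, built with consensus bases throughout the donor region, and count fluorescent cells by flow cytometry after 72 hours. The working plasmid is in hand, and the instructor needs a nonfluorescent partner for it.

Change both of the first two intron bases. Substituting only one often disables a natural gene, but in this plasmid it should leave a sizeable green population, sometimes rivaling the original. Consensus flanks probably hold U1 in place, while high copy number compensates for inefficient splicing. Darkness requires two defects, meaning both donor bases or one donor base and a flank. Because this guidance derives from one intron, test the partner before class. Transfect it alongside the working plasmid, include a transfection marker, and verify that marker-positive cells show only background GFP.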